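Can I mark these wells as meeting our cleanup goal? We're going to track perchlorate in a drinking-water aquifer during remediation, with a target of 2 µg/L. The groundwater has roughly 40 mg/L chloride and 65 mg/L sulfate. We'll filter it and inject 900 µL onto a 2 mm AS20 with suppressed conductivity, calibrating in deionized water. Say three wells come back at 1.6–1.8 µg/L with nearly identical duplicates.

Those readings would be inconclusive. At that volume, the matrix in water like yours can take 30–45% off the peak area near 1 µg/L, and 10–20% near 5 µg/L. Duplicates share the loss, and clean standards never show it.

Not every lab sees the same effect, so measure yours. Run well water unspiked and spiked with 2 µg/L, beside a 2 µg/L standard, each in triplicate at 900 µL. Recovery (%) is 100 × (spiked − unspiked response) / standard response. At 85–115%, keep your results uncorrected.

If it is lower, try 500 µL, allowing for a quantification limit near 1.5 µg/L, and repeat the spikes. If recovery stays poor, pass the water through a barium/silver/hydrogen cartridge, treating a blank, a standard and the spiked water alike. Reanalyze the wells rather than dividing the old readings by recovery.

Mark a well as meeting the goal when it reads below 2 µg/L on a method that is calibrated across that level and recovers 85–115% there.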